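A preparation that retains some ingredients better than others rewrites their proportions. Fuse small lipid vesicles inside droplets in fluorinated oil, release them, and you no longer have the lipid ratio you weighed out. Certain lipids are preferentially lost, possibly into the oil, although everything went through the same procedure together.

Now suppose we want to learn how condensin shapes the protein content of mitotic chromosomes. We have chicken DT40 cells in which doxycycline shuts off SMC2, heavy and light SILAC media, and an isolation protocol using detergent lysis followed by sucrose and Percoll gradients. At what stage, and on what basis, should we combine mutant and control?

Once again, a selective process stands between input and measurement, so a ratio set beforehand need not survive. Our mutant chromosomes are like the poorly retained lipids. Probably because they are fragile, they come through only about half as well as controls. Mix the cells first, and even histones appear to depend on condensin. Nor can you count on dividing that error away, since histone normalization alone can give uninterpretable results.

We therefore set the ratio after the losses. Purify the populations separately, starting with extra mutant cells. Measure each pool's DNA by PicoGreen before any SDS goes in, and mix equal masses. Look for core histone ratios near one, and then use H4 to remove the small remaining mixing error.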